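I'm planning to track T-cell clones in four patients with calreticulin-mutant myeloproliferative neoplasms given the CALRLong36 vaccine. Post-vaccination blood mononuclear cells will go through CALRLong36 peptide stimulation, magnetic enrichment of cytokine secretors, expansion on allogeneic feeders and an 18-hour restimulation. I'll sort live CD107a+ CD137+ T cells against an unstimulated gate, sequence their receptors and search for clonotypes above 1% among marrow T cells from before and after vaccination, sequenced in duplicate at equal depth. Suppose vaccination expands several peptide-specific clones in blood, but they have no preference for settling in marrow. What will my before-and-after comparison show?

I take your 1% cutoff to select clonotypes from the sorted cultures, which you then look for at any frequency in marrow. Requiring 1% of marrow T cells would probably miss them, since individual peptide-vaccine clones are usually much rarer.

One might wonder whether selection with added peptide yields clones that cannot recognise actual mutant cells. It can, and that would matter for a claim that they attack the neoplasm. Here, though, you are following clones expanded by the vaccine, and you select them with that same peptide. Their receptor sequences identify them whether or not they recognise mutant cells, so this does not change the comparison. Culture will alter their proportions, but it only supplies the list of sequences, and the frequencies come from the marrow itself.

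T cells continually circulate through marrow, and an aspirate also contains some peripheral blood. A clone with no preference for marrow should therefore make up roughly similar shares of the T cells in both places. For illustration, one that rises from 0.001% to 0.1% in blood should rise about as much in the aspirate. Equal depth and duplicates will help you distinguish such changes from sampling noise.

For clones abundant enough to detect, expect them to be rare or undetectable in marrow before vaccination and more frequent afterwards. The marrow increase will roughly mirror their expansion in blood, without any preferential homing.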